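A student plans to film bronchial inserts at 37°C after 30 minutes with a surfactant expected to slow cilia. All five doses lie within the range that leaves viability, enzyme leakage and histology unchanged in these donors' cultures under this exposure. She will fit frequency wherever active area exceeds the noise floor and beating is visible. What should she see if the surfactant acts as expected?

The acceptance test here is calculated from the same data as the result it approves. Such arrangements can conceal a fault in those data, much as different evolutionary trees repeat one wrong bacterial identification when built on the same flawed sequence alignment.

For that to matter, the fault must be present. In ciliary videos, the concern is largely dead tissue, which can yield convincing area and frequency values, possibly through moving debris. Area alone therefore cannot validate frequency at potentially lethal doses. This student's whole range, however, is noncytotoxic by measures that owe nothing to the camera.

She should expect frequency to fall with dose, with active area also falling if some cilia stop. She can proceed as planned, retaining low area values as ciliary impairment and fitting frequency wherever her criteria are met.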